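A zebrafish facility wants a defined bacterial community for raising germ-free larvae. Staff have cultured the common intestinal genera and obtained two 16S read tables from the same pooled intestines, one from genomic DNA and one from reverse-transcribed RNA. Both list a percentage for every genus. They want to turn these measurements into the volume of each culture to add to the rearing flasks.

Start with what produces a read. Suppose taxon i has N_i cells, each containing g_i 16S genes and r_i 16S rRNA molecules. Ignoring extraction and amplification bias, its read fractions are:

DNA: D_i = N_i g_i / Σ(N_j g_j)

RNA: R_i = N_i r_i / Σ(N_j r_j)

The recipe needs N_i / ΣN_j. Either table supplies this only if its multiplier is equal across taxa. Gene copies differ, but ribosome content also swings widely with growth state. RNA can therefore inflate the leader or substitute another, and pipetting turns that error into real cells. In insects, the resulting imbalance can be worse for survival than having no bacteria.

Default to D, averaged across pools. With suspensions at equal viable density and total volume V, use:

v_i = V × mean D_i / Σ(mean D_j of chosen members)

Dropping taxa shrinks the denominator, so add members if the leader far exceeds its surveyed range.

DNA still counts dead cells, findings vary between labs, and fish may respond differently. Check survival and growth in replicate flasks against naturally colonized and germ-free larvae.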